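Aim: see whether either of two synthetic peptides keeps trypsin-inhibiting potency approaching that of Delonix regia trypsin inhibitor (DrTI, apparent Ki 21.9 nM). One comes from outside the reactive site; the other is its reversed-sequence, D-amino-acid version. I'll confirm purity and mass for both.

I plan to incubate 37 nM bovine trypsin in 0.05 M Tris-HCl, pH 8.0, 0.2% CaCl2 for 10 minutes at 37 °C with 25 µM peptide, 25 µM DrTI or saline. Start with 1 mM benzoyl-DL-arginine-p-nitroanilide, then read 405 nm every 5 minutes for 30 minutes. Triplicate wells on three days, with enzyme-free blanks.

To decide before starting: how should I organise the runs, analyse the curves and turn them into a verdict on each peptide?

My first thought is whether 25 µM could miss a weak inhibitor. It could, but it is over a thousand times DrTI's Ki. Allowing roughly twofold for substrate competition, even a 1 µM inhibitor would remove over 90% of activity, so anything missed is nowhere near the parent.

Could the supporting ingredients interfere? Residual trifluoroacetate should be far too dilute to shift 50 mM Tris, while calcium, the substrate's D-isomer and any DMSO affect controls equally. Trypsin might cleave the L-peptide if it contains lysine or arginine, but losing inhibition within ten minutes would itself count against DrTI-like performance.

I would therefore run the plan, putting all treatments and their blanks on each plate with matched solvent. I would fit blank-corrected slopes over the linear region, divide by that day's saline slope, and summarise the three daily means with a confidence interval. DrTI should abolish nearly all activity. A peptide leaving substantial activity fails: 50% remaining implies an apparent Ki near 25 µM, and no inhibition implies weaker still. Near-complete inhibition only earns a titration alongside DrTI, fitted with the Morrison equation because 37 nM trypsin is comparable to the Ki. I expect neither peptide to approach DrTI, since both lack its reactive loop.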